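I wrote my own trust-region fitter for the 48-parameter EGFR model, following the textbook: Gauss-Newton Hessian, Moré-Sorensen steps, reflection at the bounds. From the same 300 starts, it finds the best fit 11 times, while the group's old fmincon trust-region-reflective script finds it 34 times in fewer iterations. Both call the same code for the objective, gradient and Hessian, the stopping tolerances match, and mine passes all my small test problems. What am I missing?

My best bet is that you're solving the subproblem too exactly. fmincon doesn't take full-space Moré-Sorensen steps. It minimizes over a two-dimensional subspace spanned by the scaled gradient and an approximate Newton direction, normally from loosely converged preconditioned conjugate gradients (PCG).

Your Gauss-Newton Hessian is only approximate and probably has many near-zero eigenvalues. An exact step can spend most of its length along those directions, where the quadratic model is poor, causing rejections or mediocre steps that keep the radius from growing. Staying in the plane probably limits that exposure. Small, well-conditioned tests wouldn't reveal the difference.

The subspace doesn't win on every model, so I'd check these in order:

- Try the two-dimensional step in your code, changing nothing else. In the scaled variables, get the Newton direction by SVD-based least squares and orthonormalize it with the gradient, dropping one if they're parallel. Your existing solver can handle the reduced problem. Test PCG separately by setting fmincon's SubproblemAlgorithm to 'factorization', which still uses the subspace. If performance drops, truncation is helping, so try a PCG tolerance of 0.1 and at most 24 iterations in yours.
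- Compare the bound handling, especially if your failed runs end near bounds. Besides reflecting, fmincon uses Coleman-Li scaling with an extra diagonal Hessian term, stays strictly interior, and picks the best of the truncated, reflected and scaled gradient steps. Add whichever you lack.
- Check the radius update. The predicted reduction must describe the step actually taken after reflection, and step length must be measured in the scaled norm. Match the initial radius too.
- Look at the exit reasons, since equal tolerances can feed different tests. If fmincon readily improves your failed endpoints, you're stalling or stopping early.

The quickest way to separate these is to run both from five starts where only fmincon succeeds, logging the steps and finding the first disagreement. Different directions before any bound is hit implicate the solver or scaling, while a split at the first reflection implicates the bound handling.

Confirm the fix on all 300 starts, comparing successes and total gradient evaluations, since successes are too rare to judge from a few dozen. If the gap remains, keep fmincon or use fides, which has both subproblem solvers in readable Python.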